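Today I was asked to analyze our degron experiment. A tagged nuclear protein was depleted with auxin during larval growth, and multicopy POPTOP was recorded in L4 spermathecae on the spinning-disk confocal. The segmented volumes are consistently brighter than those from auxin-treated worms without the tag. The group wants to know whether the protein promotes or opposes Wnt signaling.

Either remains possible, however we removed the protein. This gonadal reporter can brighten with accumulating nuclear POP-1; even losing LIT-1, an activator, doubles or triples it. Since findings vary among laboratories, I'll test that here with a final-day shift of temperature-sensitive lit-1 worms beside controls.

My call needs spermathecal GFP::POP-1 images and seam counts, with depletion reaching the seam before its divisions. Higher nuclear POP-1 and a shortfall from 16 cells per side would point toward a protein that promotes signaling. Without such corroboration, I'll leave its role open.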